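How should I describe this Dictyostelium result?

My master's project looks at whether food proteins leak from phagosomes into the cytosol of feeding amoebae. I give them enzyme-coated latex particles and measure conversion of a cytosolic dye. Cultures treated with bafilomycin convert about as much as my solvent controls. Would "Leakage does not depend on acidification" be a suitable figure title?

Best answer: The customary reading equates adding bafilomycin with removing acidity, yet a mild drop can persist and permit leakage. For now, go no further than "Strong acidification is not required."

Findings conflict even in mammalian cells, so check your amoebae. Feed them matching pHrodo particles and see whether fluorescence climbs above its initial value despite the drug. Then retest leakage with ammonium chloride continuously present, at the smallest dose preventing that climb. Continued leakage with verified neutralisation supports your title. A block leaves pH in play, though the base also disturbs trafficking.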